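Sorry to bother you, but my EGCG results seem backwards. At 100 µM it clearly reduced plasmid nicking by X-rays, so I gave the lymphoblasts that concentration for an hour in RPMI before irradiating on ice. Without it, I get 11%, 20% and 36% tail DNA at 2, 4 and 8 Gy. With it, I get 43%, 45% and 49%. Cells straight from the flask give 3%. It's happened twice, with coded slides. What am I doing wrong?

My best bet is that EGCG is damaging the cells' DNA before irradiation, even though it protects plasmid. It autoxidises in RPMI, and 100 µM can generate tens of micromolar hydrogen peroxide within an hour. Your treated curve extrapolates to about 41% at 0 Gy, which fits. The flatter slope could reflect assay saturation, so it doesn't yet show protection, even if you subtract the baseline.

A scavenger that damages DNA in one cell type or assay can be harmless in another, so check this in your lymphoblasts. The missing control is EGCG without X-rays, since cells straight from the flask skip the whole treatment. Run these unirradiated, with the same hour in RPMI and time on ice:

- Vehicle alone should stay near 3%.
- EGCG at 1, 3, 10, 30 and 100 µM will show where damage begins.
- EGCG at 100 µM with catalase (about 100 U/mL, added first) should be much cleaner if peroxide is responsible.

If catalase works, include it in both arms of the radiation experiment. Otherwise, use the highest EGCG concentration that leaves the baseline unchanged, or shorten exposure to 15 minutes. Either way, make EGCG fresh, wash the cells into cold PBS before irradiating, and include 0 Gy in each arm.

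You may find little protection at a harmless dose. Plasmid in dilute buffer is easy to protect because little else competes for hydroxyl radicals, whereas cells are already full of scavengers.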